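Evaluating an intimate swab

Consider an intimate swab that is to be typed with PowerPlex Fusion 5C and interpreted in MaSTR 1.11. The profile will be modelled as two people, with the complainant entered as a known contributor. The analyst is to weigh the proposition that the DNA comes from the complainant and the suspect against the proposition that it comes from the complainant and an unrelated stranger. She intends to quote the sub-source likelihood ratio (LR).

Her intended figure is correct. The choice between MaSTR's two LRs matters when a person could occupy several unknown contributor positions. In particular, giving a three- or four-person mixture one surplus contributor lifts non-contributors' Simple ("sub-source") LRs to between about ten thousand and tens of billions, while their Overall ("sub-sub-source") LRs remain around 1 or lower. Such mixtures call for Overall. Since Overall can exclude real donors when the count is too low, an uncertain count also calls for running each plausible number and disclosing changed conclusions.

Here the complainant fills one of only two positions. Simple ignores position, whereas Overall averages whole-profile LRs over the available positions. With just one available, the two are identical.

The ordinary procedure therefore applies. Set the contributor number to two, enter the complainant as known under both propositions, and compare the suspect's reference. Review the usual run diagnostics, then report the LR with its propositions as planned.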